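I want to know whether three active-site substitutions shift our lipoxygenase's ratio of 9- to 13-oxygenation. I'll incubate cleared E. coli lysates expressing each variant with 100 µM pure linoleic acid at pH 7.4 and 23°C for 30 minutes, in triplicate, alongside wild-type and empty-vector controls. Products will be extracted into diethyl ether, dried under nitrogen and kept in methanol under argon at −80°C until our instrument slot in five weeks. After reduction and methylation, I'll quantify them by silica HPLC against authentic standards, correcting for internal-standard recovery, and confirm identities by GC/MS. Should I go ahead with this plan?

My result is a ratio of two isomers from the same tube, so differences in expression or overall recovery should largely cancel. What could mislead me is something that favours one isomer, or affects a variant more than wild type.

A weak variant is the obvious candidate. Autoxidation gives roughly equal amounts of the 9- and 13-products, so it would make up more of a small yield and could resemble relaxed specificity. But the empty-vector lysate sees the same substrate, extraction and storage, and I am measuring amounts, so I will know how large that background is. It also retains unused linoleic acid, just as a weak variant would. Chiral analysis would only earn its place if a variant barely exceeded that control.

The five-week wait gives me more pause, because my samples will sit as hydroperoxides with whatever the ether carried over, while the standards will be clean. Decomposition or rearrangement between positions could blur a real shift. However, extraction leaves most protein and metal salts behind, and methanol under argon at −80°C should make those radical reactions very slow. I am fairly confident that reducing before storage would gain me little. Any reduction by the lysate itself preserves the oxygen's position, and everything ends up as the hydroxide anyway.

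Could faster enzymes experience different reaction conditions? Even complete conversion uses only 100 µM oxygen from roughly 260 µM in air-saturated buffer, so none should go anaerobic. The pH can influence substrate orientation, but it is the same throughout. At detection, the two methylated hydroxides have nearly identical diene absorbance and separate on silica, while GC/MS should expose a lysate component posing as either.

I will go ahead with the plan as written.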